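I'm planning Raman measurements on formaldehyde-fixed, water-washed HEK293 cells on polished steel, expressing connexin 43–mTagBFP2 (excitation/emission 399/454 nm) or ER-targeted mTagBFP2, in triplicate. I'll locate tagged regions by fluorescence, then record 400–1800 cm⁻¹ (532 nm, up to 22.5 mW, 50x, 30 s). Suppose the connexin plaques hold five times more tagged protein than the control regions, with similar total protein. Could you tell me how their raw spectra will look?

My first thought is whether the tag could fluoresce under the Raman laser, since five times more tag would then lift the plaque baseline. The requested range falls at about 544–588 nm, where its emission has a weak tail, but it must absorb first. At 532 nm, I am about 6,300 cm⁻¹ below its excitation maximum and well beyond even its emission peak, so absorption should be negligible. Two-photon excitation by a continuous 22.5 mW beam should be negligible too. Multiplying so little by five is unlikely to matter, provided the locating light is off.

I also consider background from the fixed cells and substrate. Formaldehyde generally adds little fluorescence, polished steel is quiet, and both groups share them, so I expect only a modest, variable background.

I therefore expect both raw spectra to show clear cellular Raman peaks on similar baselines, without a tag-dependent fluorescence hump. I would look for phenylalanine near 1003 cm⁻¹, amide III around 1240–1300, CH deformation near 1450 and amide I near 1655. With similar total protein, overall intensities should be comparable, with subtler differences from lipid content and helix-rich connexin, and no fivefold increase at the plaques.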